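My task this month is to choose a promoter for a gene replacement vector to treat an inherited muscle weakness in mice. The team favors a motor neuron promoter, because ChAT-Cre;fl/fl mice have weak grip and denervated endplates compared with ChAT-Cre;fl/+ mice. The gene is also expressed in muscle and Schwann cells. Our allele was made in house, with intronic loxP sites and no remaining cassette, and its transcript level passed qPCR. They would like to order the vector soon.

The promoter choice rests on the weakness arising in motor neurons, and I don't yet know that it does. Every weak mouse also has two engineered alleles in its muscle and glia. A floxed gene can be almost inactive without Cre, since introns can carry signals needed for expression, and qPCR may count transcripts that never yield protein. In that case, we could spend months treating the wrong cells. The frequency of such alleles is poorly known, but ours is easy to test.

Before ordering, I need grip strength and endplate innervation from Cre-negative fl/fl mice, alongside wild type and both Cre genotypes at one age. I also need adjacent spinal cord sections stained for transcript and protein, taken before any neurons are lost, with an antibody checked for paralog cross-reactivity. Finding transcript but no protein in the Cre-negative homozygotes would implicate the allele itself. Showing that Cre removes the transcript would only verify recombination.

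Two cheaper checks can run meanwhile. Our Cre-free heterozygote matings should yield one homozygote in four, and I'll genotype embryos if too few reach weaning. I'll also survey those homozygotes for features of the full knockout in other tissues, which would indicate widespread failure.

If their protein, endplates and strength are normal, a motor neuron promoter is a reasonable first choice. I'll still map recombination with a reporter, because this driver reaches other cholinergic cells.

If they are mildly weak, only the added weakness belongs to the ChAT lineage. I'll report the hypomorphic background and warn that a neuronal vector may leave some weakness untreated.

If they are just as weak as the conditional mice, we have a constitutive hypomorph. It could serve as a disease model, but it gives no grounds for preferring neurons. I would then propose a better allele, or separate rescue in neurons, muscle and Schwann cells, before we commit.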